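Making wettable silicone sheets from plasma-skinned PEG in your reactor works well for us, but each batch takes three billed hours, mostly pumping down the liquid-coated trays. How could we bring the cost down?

Dry and degas the PEG before your booking. It absorbs water from the air, and removing that is probably what takes most of the pumping time. Try leaving it overnight in a vacuum oven at 40 to 50 °C, ideally already spread in the trays. Cool it under vacuum and bring it over in a sealed box with fresh desiccant, opening that only when the reactor is ready. A pumped desiccator also works, though more slowly. Avoid prolonged heating in air, which oxidises PEG.

If the trays also drain during pump-down, move that step to the oven, keeping them inverted at a tilt. The skin needs a layer only about 20 to 30 μm deep to close and survive casting, probably because its wrinkles rest on the tray floor. Yours is likely that thin already, so weigh the PEG left in a tray now and match it, expecting 2.2 to 3.4 mg/cm². Glass or metal trays also outgas less than plastic ones.

To see how much you could save, compare the time to reach your usual pressure with dried trays against the empty chamber. If the empty chamber is slow too, we should check the seals, pump and wall deposits. Keep the same starting pressure and plasma settings, and check the first batch's texture and contact angle, because residual water may have influenced your recipe.

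After that, fill the uniform treatment area on every run and do all casting and curing outside billed time. If pumping still dominates, ask whether an unattended overnight pump-down could be charged at a lower rate.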